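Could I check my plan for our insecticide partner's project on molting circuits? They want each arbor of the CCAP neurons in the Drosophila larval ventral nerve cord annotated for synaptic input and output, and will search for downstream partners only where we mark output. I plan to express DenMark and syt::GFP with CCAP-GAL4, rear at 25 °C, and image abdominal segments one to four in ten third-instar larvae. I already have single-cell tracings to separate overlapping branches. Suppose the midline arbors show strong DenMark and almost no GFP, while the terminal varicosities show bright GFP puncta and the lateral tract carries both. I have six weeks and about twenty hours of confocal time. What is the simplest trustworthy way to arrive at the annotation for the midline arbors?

It's tempting to mark the midline arbors as input only, but that would stop our partner from ever searching there, so we should ask what could hide an output.

Our tracings take care of overlapping branches, and the bright varicosities show that syt::GFP is expressed and transported. Strong DenMark supports dendritic character, but doesn't exclude release. Fly dendrites often carry presynaptic sites, and our own lateral tract shows that the markers can coexist.

Would we see a small output site? The reporter follows vesicle membrane, and these neurons pack their varicosities with large peptide vesicles. Suppose a varicosity holds 500 vesicles of 100 nm diameter and a small synapse holds 30 of 40 nm. With equal labeling per area, their brightness ratio is (30 × 40²)/(500 × 100²), or about 1%. Those values are assumptions, but five times that signal could still look like almost no GFP. Imaging more larvae at the same settings wouldn't remove the ambiguity.

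An active-zone marker such as fluorescent Brp-short avoids this dependence on vesicle numbers, and driving it with CCAP-GAL4 tells us whose puncta we're seeing. New electron microscopy would be more decisive, but is unrealistic in six weeks. A cross takes only about five days to give third instars, leaving time to obtain and expand the stock. Assuming an hour per cord, ten cords would use half our twenty hours, so this imaging should take priority.

Let's therefore cross CCAP-GAL4 to Brp-short with a contrasting membrane label and image the midline arbors at high resolution. Reproducible puncta within the traced branches would earn the annotation mixed input and output. Otherwise we'd write putative input with no active zones detected, which leaves peptide release outside synapses open. I expect mainly input with a few output sites, though I'm only moderately confident about those sites.

We need two precautions. We should set detection against driver-free controls rather than the bright terminals, and, because overexpressed Brp-short can aggregate, count only puncta of active-zone size that recur in the same arbor across animals. Until that result is in, the midline stays on our partner's search list.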